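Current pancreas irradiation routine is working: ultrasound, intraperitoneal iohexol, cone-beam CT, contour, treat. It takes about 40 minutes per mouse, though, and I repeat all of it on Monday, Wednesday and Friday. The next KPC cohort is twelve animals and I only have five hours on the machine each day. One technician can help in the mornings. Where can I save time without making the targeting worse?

The biggest saving is to plan once and use machine time only for positioning, cone-beam CT and treatment. Aim for 20 minutes per mouse, leaving an hour for warm-up, checks and overruns.

Move ultrasound to the preceding Friday and repeat it weekly. Contour at the first fraction, then register later scans to that reference, shift the couch and reuse the plan. Keep the contrast CT every time, because the pancreas moves relative to bone. Recontour if the tumour no longer fits within your margin.

Although dearer, one intravenous dose of Fenestra LC, 24 hours before the first scan, could replace every iohexol injection and wait. This liver agent accumulates slowly in KPC tumours and can last at least six days. Uptake is patchy, so pilot the supplier's dose against ultrasound in a few mice, and include dim regions when contouring.

Book mornings and have the technician anaesthetise the next mouse while you treat, ideally on a second identical, warmed bed. If staying with iohexol, have them inject it every session at a constant interval before scanning. Have only one mouse waiting under anaesthesia. Consistent feeding times also help matching by limiting variation in stomach filling.

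The first fraction will still be slow, so acquire planning scans a day or two beforehand and contour offline from a beam template. If you cannot get that slot, start four mice on each of Monday, Wednesday and Friday, balanced across groups.

On the first three mice, compare the reused target with a fresh contour. If they disagree by more than your setup margin, keep editing the copied contour each session, which is still quicker than starting again.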